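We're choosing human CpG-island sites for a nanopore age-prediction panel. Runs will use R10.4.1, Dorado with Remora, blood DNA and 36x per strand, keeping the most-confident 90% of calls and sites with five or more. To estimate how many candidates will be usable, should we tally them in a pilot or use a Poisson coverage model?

Notice that a single score cutoff judges every kind of site. Wherever real cases consistently fall just short of a bar, they vanish as a group. A resistance-gene search can likewise hide every carrier of a nearly identical variant because a few substitutions put it below the required score.

Some of your candidates probably give doubtful calls in almost every read. A model that spreads discards evenly would overestimate your panel.

Use the pilot. Your filter can push about 10% of island sites below five calls even at 36x, apparently mainly unmethylated ones, and mean coverage won't reveal it. Set the threshold genome-wide, then count the fraction of island sites, and of your candidates, that reach five calls before filtering but not after. Size the panel from those that actually keep five.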